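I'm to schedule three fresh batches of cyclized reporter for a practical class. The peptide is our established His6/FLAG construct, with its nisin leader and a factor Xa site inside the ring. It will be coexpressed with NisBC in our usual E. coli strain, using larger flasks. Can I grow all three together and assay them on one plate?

There's a charged attachment beside the stretch that an enzyme must work on, and such additions can spoil recognition. A dye on the protein-binding end of a Cas13 guide can abolish RNA labelling, probably in that way. For lanthipeptides, tags count as substrate, and moving a FLAG reporter to ProcM can stop cyclization, which HA can rescue.

But that requires an enzyme that objects to the tag. Mine is still NisBC, which cyclizes this reporter well, and larger flasks change neither partner. I'll keep FLAG and grow the three together from separate colonies. One plate will hold digested and mock-digested samples of each, plus the usual no-synthetase background.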